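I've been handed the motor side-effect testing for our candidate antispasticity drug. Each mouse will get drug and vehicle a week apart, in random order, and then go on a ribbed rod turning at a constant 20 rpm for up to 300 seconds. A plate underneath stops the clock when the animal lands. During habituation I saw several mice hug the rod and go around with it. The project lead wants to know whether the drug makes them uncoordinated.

Even at constant speed, that clock adds together keeping pace and hanging on. A drug that lowers muscle tone might shorten only the hanging on. With falls alone I'd call that clumsiness, and by stopping at the first ride around I could miss it entirely.

So I'll film each trial, note the first full passive revolution, and keep timing and counting revolutions until a fall or 300 seconds. Walking time runs to that first revolution, or to the trial's end if there is none. Remaining time is total minus walking, including any resumed stepping. I'll flag capped and rotation-free trials.

For each mouse I'll take drug minus vehicle on all three times and the count, allowing for session order. The mean walking and remaining differences sum to the total difference, which locates the effect.

Less walking would fit incoordination. Earlier falls with similar walking and fewer revolutions would suggest less ability or willingness to cling, and I'd test grip next. I can only call walking spared if its confidence interval excludes a loss that matters.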